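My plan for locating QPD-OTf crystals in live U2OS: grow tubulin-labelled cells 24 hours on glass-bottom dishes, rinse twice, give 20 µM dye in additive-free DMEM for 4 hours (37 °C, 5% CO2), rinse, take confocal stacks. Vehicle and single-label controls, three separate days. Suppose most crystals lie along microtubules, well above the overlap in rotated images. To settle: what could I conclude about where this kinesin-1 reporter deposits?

Rotating one channel keeps the amount of signal but breaks its spatial relationship with the other, so overlap well above that baseline, within the cell outline, argues against chance. Single-label dishes cover bleed-through, vehicle dishes cover background, and three days cover repeatability.

Could four hours of dye and growing crystals kill the cells, leaving me with a picture of damage? To mislead me, dying would have to create the alignment. But dying cells generally round up, bleb and lose their extended microtubule network, which would make alignment harder to find. I would also see those changes in the tubulin channel, next to vehicle cells that spent the same time in plain DMEM. Crystals following recognisable microtubules are therefore poorly explained by cell death, and any later toxicity wouldn't alter where they had formed.

I could conclude that, under these labelling conditions, QPD-OTf deposits its crystals preferentially along microtubules in U2OS cells, at confocal resolution. That is the location expected for a reporter of kinesin-1 activity.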